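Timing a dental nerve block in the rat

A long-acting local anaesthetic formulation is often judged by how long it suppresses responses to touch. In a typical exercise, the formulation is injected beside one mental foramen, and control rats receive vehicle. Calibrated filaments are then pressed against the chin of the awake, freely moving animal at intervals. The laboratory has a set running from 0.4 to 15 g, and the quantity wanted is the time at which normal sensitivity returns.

Test while the rat eats from your fingers, and use filaments reaching 40 g. Allow about 12 days to teach it to rear and nibble a biscuit continuously, removing the food whenever it snatches. This exposes the chin and keeps the animal from investigating the filament.

Normal thresholds during feeding average about 16–32 g. With a set ending at 15 g, many fully recovered rats would still fail to respond, and the block would seem to last too long.

Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Start at 8 g, stepping down after a flinch and up after none, until you have six responses around threshold. Estimate the 50% point by Dixon's method, and flag failures to respond at 40 g.

Define recovery against the injected side's own baseline and the vehicle group. The opposite side may move, as it can after nerve constriction.

These figures come from one laboratory's nerve injury work. Confirm the range with three baselines, and check that a numb lip does not disrupt eating.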